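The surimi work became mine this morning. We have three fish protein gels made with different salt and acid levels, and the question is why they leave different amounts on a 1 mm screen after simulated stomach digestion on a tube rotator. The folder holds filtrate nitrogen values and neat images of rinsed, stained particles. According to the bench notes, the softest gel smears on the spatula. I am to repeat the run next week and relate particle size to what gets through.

The smearing bothers me. Adhesive fragments can hold together through slow rotation and meet the screen as one large body. Rinsing and staining would pull that body apart, so the old images may show something much finer than the screen ever saw. My priority is a picture of the digest as it stands.

I will begin by recording each new mince both neat and dispersed. For every sampling time I will set up replicate pairs of tubes, one for the camera and one for the screen.

The camera tube gets slid into a wide dish and photographed immediately in its own liquid, with no water, dye, rinse or brush. A slight tilt should tell me which neighbours are really attached. With watershed off, each attached group becomes a single object of diameter d = 2√(area/π). I will tabulate how much of the total area belongs to objects wider than 1 mm.

After that I can dilute the dish, separate everything and take a second picture. I want the area-weighted median diameter before separation divided by the one after. Anything above one by more than my replicates vary hints at clumping, though I need a nonsticky gel alongside to show what mere overlap produces.

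For the screen tube, I will photograph the catch unrinsed, then apply one small, fixed rinse. Spare tubes will show whether more rinsing pushes more through. Passage is 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, with aliquots weighed before evaporation can bias them.

If the catch breaks into sub-millimetre pieces, that points to adhesion. I will also log pH and free amino groups, because a late jump in passage could be either groups loosening or pepsin cutting. Any conclusion will apply to our rotator only. The support for all this is mostly visual observation of stickiness, so one pilot run comes first.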